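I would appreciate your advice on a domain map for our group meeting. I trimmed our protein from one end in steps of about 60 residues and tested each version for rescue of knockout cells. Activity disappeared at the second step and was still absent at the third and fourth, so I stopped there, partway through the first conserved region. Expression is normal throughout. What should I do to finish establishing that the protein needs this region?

Such a series can arise either because the region is needed or because every cut leaves a damaged fragment that disables the protein. Normal expression fits both explanations. Keep trimming until the whole region is gone, using several endpoints near its predicted edge, since activity can reappear there. Compare these versions with wild type and the knockout in an assay sensitive to weak rescue. Reproducible rescue makes the region dispensable in that assay. Continued failure supports a requirement, especially if the remainder accumulates and folds. Until then, label the region unresolved.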